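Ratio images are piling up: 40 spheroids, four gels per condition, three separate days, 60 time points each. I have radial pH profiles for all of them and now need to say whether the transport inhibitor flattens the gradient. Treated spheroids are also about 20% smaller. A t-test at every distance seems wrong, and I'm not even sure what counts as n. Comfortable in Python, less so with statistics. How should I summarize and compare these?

Reduce each spheroid to one gradient measure, and count the gel as n, assuming inhibitor was applied per gel. That gives four per condition, or twelve if you made four each day. Spheroids and time points are subsamples.

I would use rim pH minus core pH, taking the outer and inner 20% of the radius, averaged over a biologically sensible time window chosen before comparing groups. Average these values within each gel, then use statsmodels to fit `smf.ols("delta_pH ~ treatment + C(day)", data=gels).fit()`. This accounts for day differences, provided both conditions ran each day. Report the treatment effect in pH units with its 95% confidence interval.

Size needs a second analysis, because smaller spheroids have shallower gradients anyway. With uniform acid production and simple diffusion, a 20% smaller radius gives about 36% less core-to-rim difference, and normalizing distance does not remove this. Plot delta pH against radius by condition, then fit `smf.mixedlm("delta_pH ~ treatment + radius + C(day)", data=spheroids, groups="gel_id").fit()` with unique gel IDs. A remaining treatment effect supports flattening beyond size alone, provided the size ranges overlap. Its p-values can be optimistic with few gels, and shrinkage may be part of the drug's effect, so keep the first analysis primary.

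For the figure, show mean radial profiles beside the individual gel values, colored by day so readers can see whether the effect repeats.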